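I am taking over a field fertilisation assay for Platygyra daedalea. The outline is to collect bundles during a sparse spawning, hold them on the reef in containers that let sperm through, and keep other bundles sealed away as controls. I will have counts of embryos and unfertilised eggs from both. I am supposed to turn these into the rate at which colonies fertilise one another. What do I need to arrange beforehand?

Each bundle brings its own sperm into the container. The outline assumes the sealed controls will tell me what that sperm does, but in this species selfing can occur in mesh while those controls show none. If I get a percent or two fertilised, everything left after subtraction could still be selfed. The main thing to arrange is therefore genotyping.

First, I need tissue from every egg donor and every gravid colony nearby, and enough containers never to pool mothers. A control for each donor may help, so I'll include that.

On the night, I'll score containers and controls at three hours and again at six. In concentrated self sperm, the second count can show selfing that the first barely detects. Sealed controls can apparently remain empty even then, so a late zero won't let me off.

I'll move embryos into clean dishes at about four cells, going back for the slow ones, and rear them for at least 36 hours. Then larvae and adults go for genotyping. About 650 filtered SNPs will do.

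For paternity I'll use CERVUS at 95% confidence and COLONY. I must allow selfing and put each mother on her own list of possible fathers. Selfed larvae will carry only her alleles, with reduced heterozygosity. Parthenogenesis triggered by sperm could resemble that, but I would exclude either from outcrossing.

My final figure is total fertilisation multiplied by the outcrossed fraction of genotyped larvae. Beside it go the numbers of larvae and mothers, since I can only describe survivors that sequenced.

Do I need to understand the controls' failure first? It might reflect colony differences, gamete age or the sealing itself. That remains open, and the genotypes reveal selfing under any of them.

I'll book rearing space and sequencing now. For any brood I cannot genotype, I'll give total fertilisation as the most that outcrossing could be, noting that it might all be selfing.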